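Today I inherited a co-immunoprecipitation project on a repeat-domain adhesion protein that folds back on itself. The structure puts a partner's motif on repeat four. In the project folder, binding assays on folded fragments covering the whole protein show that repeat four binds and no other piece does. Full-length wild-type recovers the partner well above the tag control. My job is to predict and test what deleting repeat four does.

Could this deletion increase binding? That can happen when removing a domain opens a closed protein and uncovers other sites for the motif. But the fragments have already presented every region free of the closed fold, and only repeat four binds. Even if the deletion opens the protein, there is no second site to uncover. I will predict an ordinary loss. I will compare wild-type, deletion and tag alone in at least three experiments, normalise to captured bait, and read a drop to background as support for the structure.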